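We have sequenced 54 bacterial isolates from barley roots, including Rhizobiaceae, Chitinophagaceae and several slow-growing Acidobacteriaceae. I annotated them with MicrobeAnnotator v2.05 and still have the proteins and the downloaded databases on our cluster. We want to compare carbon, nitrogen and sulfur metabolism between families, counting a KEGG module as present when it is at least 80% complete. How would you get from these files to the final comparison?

Clean the KO lists before applying your 80% rule. Your version accepts every hit to a KOfam profile that has no bit score threshold, regardless of score or e-value. Selecting only KOfam calls leaves those errors in, so the first two steps matter most.

1. Open ko_list from the database you downloaded, and note every KO whose threshold is not a number.

2. Delete those KOs from all 54 lists, including entries attributed to KOfam.

3. If your question needs any of them, run each profile against the sequences it was built from. Reinstate only hits that equal or exceed the lowest resulting score, and expect very few to return. Anvi'o's stray-KO option does this. An e-value filter is no substitute, because superfamily members with different jobs can pass it. If rescoring is impossible, report the dependent modules as unassessed.

4. For the remaining profiles, retain hits that meet the listed threshold.

5. Recover divergent genes, or your Acidobacteriaceae may look deficient merely because they are less studied. Obtain unfiltered search results, repeating the search if needed. For each protein still without a KO, take all hits with an e-value of 1e-5 or lower and a bit score of at least half the threshold. Accept the assignment only if they are unanimous. In anvi'o, set the fraction to 0.5 explicitly. Expect roughly a tenth more annotated genes, with wide variation.

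6. Give each protein its accepted hit with the lowest e-value, recompute completeness, and apply your 80% rule.

Lay the original, cleaned and rescued tables side by side. If a short module is unexpectedly complete across unrelated families, look at the hits behind it. The rescue rule has been checked only computationally, in bacteria, and its cutoffs may not be the best ones. A recovered enzyme could also act on a related substrate, so confirm key calls through reference alignments, conserved domains and adjacent pathway genes.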